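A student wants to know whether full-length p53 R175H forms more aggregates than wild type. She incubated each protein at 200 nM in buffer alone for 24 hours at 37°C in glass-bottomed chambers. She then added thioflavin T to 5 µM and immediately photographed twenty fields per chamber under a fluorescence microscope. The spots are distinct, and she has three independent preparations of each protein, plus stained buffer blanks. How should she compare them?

The dye went in after the 24 hours of growth had ended. To see why that matters, write the expected count per field as

C = N(g) × f(s) + b.

Here N is the number of aggregates formed at dye concentration g, f is the fraction detected at staining concentration s, and b is the blank count.

In live imaging, g equals s, so adding dye to improve f can also lower N. For dilute p53, 10 µM thioflavin T can inhibit assembly. A live experiment therefore starts at 1 µM and uses the lowest detectable level that matches dye-free growth.

In these chambers, however, g = 0. The aggregates formed undisturbed, and brief staining gives the dye little opportunity to change them. Her usual 5 µM stain is appropriate.

She should apply one detection threshold throughout, average the fields within each preparation and subtract the blank. If both proteins' aggregates are similarly detectable, f cancels:

N(mutant)/N(wild type) = [C(mutant) − b]/[C(wild type) − b].

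She can report this ratio, with its uncertainty estimated from the independent preparations.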